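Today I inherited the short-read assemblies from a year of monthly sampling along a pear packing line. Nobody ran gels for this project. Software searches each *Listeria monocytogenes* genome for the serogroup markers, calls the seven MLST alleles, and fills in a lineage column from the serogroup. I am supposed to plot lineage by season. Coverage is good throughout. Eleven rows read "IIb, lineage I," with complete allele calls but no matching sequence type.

Before plotting, I need to establish the ancestry of those eleven isolates from their sequences. Any profile that matches a member of an established clonal complex at six loci can normally inherit its lineage. Those differing from every known type at two or more loci go into a neighbor-joining tree, which I will calculate from core-genome MLST differences alongside references for lineages I through IV. I will accept only clear clustering.

The software has the same blind spot as the bench PCR. It calls IIb from ORF2819, a marker that some lineage III strains also possess, so deeper coverage would return the same answer. Lineage III can be plentiful in fruit packinghouses, which makes unmatched types from this line worth checking. Their novelty proves nothing by itself, and I have no dependable error rate to apply.

For now, these rows become "PCR serogroup IIb (predicted from genome), novel ST, lineage unconfirmed (I or III possible)." My plot will follow the phylogeny wherever it conflicts with the markers, which get their own column and no serotype.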